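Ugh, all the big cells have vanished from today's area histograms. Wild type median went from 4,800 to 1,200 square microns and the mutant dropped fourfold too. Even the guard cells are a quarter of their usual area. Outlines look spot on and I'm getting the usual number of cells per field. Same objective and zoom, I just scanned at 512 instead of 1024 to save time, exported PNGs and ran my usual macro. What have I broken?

Almost certainly just the scale, and your data are recoverable. At 512, each pixel is twice as wide and covers four times the area. PNGs don't carry the microscope's calibration, so a macro applying your usual 1024 pixel size will report every area at a quarter of its true value, guard cells included.

To confirm, compare the pixel size in today's original microscope file with the one in the macro, probably in a Set Scale line or a conversion factor. Today's should be exactly double. Then:

- Rerun a copy of the macro with the correct value. Double it if it's in microns per pixel, or halve it if it's in pixels per micron. Your wild-type median should return to about 4,800.
- Adjust any settings given in pixels, dividing area cutoffs by four and blur radii by two, so that they mean the same as before.
- If you need numbers straight away, multiply today's areas by four and lengths by two.

Areas should then be comparable with your earlier data. Be more careful with perimeter, circularity and lobe measurements, since coarser pixels smooth the outlines. Before pooling those, scan one field at both resolutions and compare, and go back to 1024 if they differ.

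In future, open the original files through Bio-Formats and remove the fixed scale, so each image brings its own calibration.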